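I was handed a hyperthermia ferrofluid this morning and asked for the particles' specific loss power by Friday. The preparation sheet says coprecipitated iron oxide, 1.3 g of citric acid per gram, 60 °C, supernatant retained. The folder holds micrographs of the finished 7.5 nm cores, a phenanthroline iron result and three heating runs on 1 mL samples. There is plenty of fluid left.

That warm acid step makes me distrust the iron result as my denominator. Perhaps half could be etched material that stayed in the supernatant and barely heats.

I'll book the magnetometer and freeze 50 µL of this fluid. After background subtraction, the high-field line's zero-field intercept gives me the spontaneous moment. Dividing by roughly 50 A·m²/kg gives the magnetic oxide mass, which I'll multiply by twenty for 1 mL and convert to grams. Corrected heating power goes over that mass. I'll use the phenanthroline value to cross-check the magnetic share.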